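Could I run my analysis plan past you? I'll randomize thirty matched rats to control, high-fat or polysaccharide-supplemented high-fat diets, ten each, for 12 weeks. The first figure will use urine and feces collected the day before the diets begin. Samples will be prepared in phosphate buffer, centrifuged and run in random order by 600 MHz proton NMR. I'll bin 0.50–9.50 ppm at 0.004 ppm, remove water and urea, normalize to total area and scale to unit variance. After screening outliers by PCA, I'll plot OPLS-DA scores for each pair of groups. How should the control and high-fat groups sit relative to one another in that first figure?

I'll follow the samples from the rats onward. They are collected before any diet starts, so the randomized groups differ only by chance. Buffer extraction and centrifugation leave insoluble material behind, and removing water and urea discards those regions, but both losses apply to every group alike. Random run order keeps drift from tracking group. Total-area normalization removes most dilution differences, although it can spread variation in one large peak across the spectrum. So far, nothing creates a systematic group difference.

Binning then gives 2,250 variables, perhaps around 2,000 after exclusions, and unit-variance scaling gives bins containing only noise the same weight as real peaks. PCA ignores the labels, so I expect the groups to intermingle there.

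OPLS-DA, though, is given the labels and searches for a direction that separates twenty rats. Is there enough chance variation for it to succeed? Roughly a hundred bins will differ at p < 0.05, and the model combines these with many weaker differences, then moves within-group variation into orthogonal components. For substantial overlap to survive, the data would need to have few effectively independent variables relative to the number of rats. Neighbouring bins are correlated, but the many metabolites and scaled noise bins supply far more than that. The plotted scores come from the same rats used to fit the model, so they will display this chance fit.

I therefore expect the control and high-fat groups to appear as separate clusters, probably cleanly split along the predictive axis, even though no diet effect exists yet. R²Y may be high, while cross-validated Q² should be low or negative and shuffled labels should separate about as well. Software that requires a significant component may decline to fit a model at all. To show baseline comparability, I would use PCA for the first figure. If you keep OPLS-DA, show cross-validated scores and a permutation test, and do the same at later time points before attributing separation to diet.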